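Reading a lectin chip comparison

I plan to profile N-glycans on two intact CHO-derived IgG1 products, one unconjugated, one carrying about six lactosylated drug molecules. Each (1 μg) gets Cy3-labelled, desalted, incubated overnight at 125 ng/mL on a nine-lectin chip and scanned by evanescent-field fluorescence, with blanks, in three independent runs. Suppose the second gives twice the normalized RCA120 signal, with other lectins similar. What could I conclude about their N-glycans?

A lectin chip reports the accessible sugars on a labelled protein, wherever they are attached. RCA120 recognizes terminal β-galactose, especially in β1-4 linkage. That occurs on galactosylated IgG N-glycans, but it is also the exposed end of lactose.

Your conjugate therefore carries roughly six extra RCA120 ligands per antibody. A typical CHO-derived IgG1 averages only about one or two terminal galactoses across both Fc glycans, and these are partly buried. The drug's lactose could easily double the signal, and because it is covalently attached, desalting will not remove it. Blanks, normalization and repeat runs cannot separate the two sources either.

You could conclude that the conjugate presents more accessible galactose, but not that its N-glycans are more galactosylated. They could be identical. The other eight lectins suggest no large change in the features they recognize.

To compare galactosylation, release the N-glycans from both products with PNGase F and profile them by HILIC with fluorescence detection or by LC-MS. RCA120 binding that persists on the fully deglycosylated conjugate would confirm the drug's contribution.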